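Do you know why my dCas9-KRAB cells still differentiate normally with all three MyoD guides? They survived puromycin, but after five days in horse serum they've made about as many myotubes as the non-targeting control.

My best bet is that MyoD isn't being knocked down. If puromycin selects your guide vector, survival says nothing about dCas9-KRAB, which is often silenced, and that would explain all three guides failing together.

Measure MyoD by qPCR against the non-targeting control, and stain for MyoD and Cas9 in growing cells and after a day in horse serum. Alongside, try a proven guide against an unrelated gene.

If Cas9 is patchy or the proven guide fails, reselect or sort for dCas9-KRAB, or rebuild the line at low passage, ideally with the stronger ZIM3 KRAB domain. If the proven guide works but MyoD is unchanged, redesign your guides to sit about 25 to 100 bases downstream of the transcription start site. Guides borrowed from knockout libraries often lie too far away.

If MyoD falls only partly, the remainder may be enough, and cells that escape repression can fuse with their neighbours. Combine your best two guides, aim for over 90% knockdown, and score myogenin and fusion at days two and three, since a delay can disappear by day five.

Only if MyoD protein is really gone would I pursue compensation by Myf5, because losing MyoD usually impairs differentiation in cultured myoblasts. Should you just need the phenotype soon, use siRNA a day before the serum switch, or make a Cas9 knockout.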